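A cardiac biologist who sees new cells with smooth muscle actin in a wound assumes that they are activated fibroblasts. In mammals, that serves well. But when an inhibitor blocks regeneration in a surgically injured zebrafish heart, the extra stained cells lack a fibroblast reporter, so fibroblasts get the credit for other cells.

An immunologist similarly assumes that CD14 means monocyte, and discards whatever carries it. In human liver, some true CD8 T cells carry it too, probably picked up from neighbours, so vigorous cytokine producers go in the bin. Each has trusted a label among cells for which it was never shown to be exclusive.

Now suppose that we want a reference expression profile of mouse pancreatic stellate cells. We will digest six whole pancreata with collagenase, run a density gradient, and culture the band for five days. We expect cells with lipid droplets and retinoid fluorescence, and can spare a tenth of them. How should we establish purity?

It is tempting to let those familiar traits define the cell, perhaps adding FABP4 and excluding EPCAM and CD45. But retinoid is our actin stain, and the other claimant is mesothelium from the pancreatic surface. Unlike the CD14 rule, ours lets too much in. A preparation can pass all those checks and, on limited evidence, be about a third mesothelial. Our reference would describe two lineages.

So look for mesothelium directly, on day five. Co-stain for its marker GPM6A and the fibroblast marker SCA1, and compare Msln and Upk1b with Dpt by qPCR. If much is present, sort retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45. Then retest, taking at least 90% SCA1-positive and under 5% GPM6A-positive as a provisional target.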